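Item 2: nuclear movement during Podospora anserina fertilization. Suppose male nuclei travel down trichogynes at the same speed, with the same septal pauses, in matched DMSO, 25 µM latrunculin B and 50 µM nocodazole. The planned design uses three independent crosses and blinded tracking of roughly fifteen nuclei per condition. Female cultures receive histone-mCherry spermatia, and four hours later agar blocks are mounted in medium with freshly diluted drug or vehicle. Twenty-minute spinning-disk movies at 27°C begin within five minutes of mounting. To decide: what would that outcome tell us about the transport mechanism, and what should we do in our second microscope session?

Your movies would record how fast red nuclei move between roughly five and twenty-five minutes after an agar block meets drug. To get from there to a transport mechanism, the drug has to reach the trichogyne, dismantle its target filaments within that window, and leave the nucleus moving anyway. The design measures only the last of these.

Several ordinary worries are already covered. Matched DMSO accounts for the solvent, fresh dilution makes degraded working solutions unlikely, and blinding protects the scoring of pauses. Fifteen nuclei per condition across three crosses could miss a modest slowdown, but should reveal an arrest. More nuclei would therefore do little for the main question.

What remains open is whether the filaments were ever gone. The doses sound generous, but they describe the bath. The block brings its own drug-free liquid, and diffusion through a millimeter of agar takes on the order of tens of minutes. Exposed trichogynes may see drug quickly, while those pressed between agar and coverslip may not. Even with good access, stable microtubules can outlast a brief nocodazole treatment, and fungi vary in their sensitivity. Histone-mCherry reports none of this. Identical speeds and pauses could mean that neither filament is needed, that either can substitute for the other, or simply that both were still intact. Arrested growth in nearby hyphae would be encouraging, but would not establish what happened inside a trichogyne.

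So that outcome would show only that movement continues under this treatment, leaving the mechanism undecided. I would spend the second session imaging actin and microtubules in the trichogynes themselves, with the same mounting and timing and a vehicle comparison. Use female strains carrying Lifeact and tagged tubulin if you have them, or fix and stain at the start and end of the imaging window. If filaments persist, adjust exposure until they disappear, then repeat the tracking. If they are gone throughout, you can conclude that neither system is individually required for movement over that period, and combining the drugs becomes the next experiment.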